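When a tool is assumed to reach an entire population, the members that escape it make that population look smaller or less important than it is.

In newly injured mouse hearts, a reporter for the activation protein αSMA leaves most activated fibroblasts dark, probably because fluorescence trails the protein. Those cells are sorted as negative, which blurs the comparison between activated and resting fractions.

In mouse interneurons, deleting an NMDA receptor gene with the Htr3A-Cre driver leaves many labelled cells with working receptors. Nobody knows why. Averaging them with the affected cells makes the receptor's loss seem milder.

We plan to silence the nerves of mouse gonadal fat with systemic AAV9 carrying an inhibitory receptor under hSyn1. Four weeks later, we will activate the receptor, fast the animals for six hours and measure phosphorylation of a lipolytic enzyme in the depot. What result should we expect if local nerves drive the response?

The prediction depends on reaching nearly everyone, since untouched members keep working. The promoter takes the place of the reporter or driver, and axons without the receptor are the escapers. Inhibition might therefore be weak or absent even if the nerves matter greatly.

In neighbouring inguinal fat, systemic AAV9-hSyn1 can miss tyrosine hydroxylase (TH)-positive and CGRP-positive axons despite widespread synapsin, and anti-GFP doesn't reveal them. Unlike in the heart, there is no evidence of a lag to wait out. Findings differ between labs, and gonadal fat needs its own check.

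Pilot a reporter and score coverage within each stained class. Include EF1α, which labels both in inguinal fat with less non-neuronal expression than CAG. For silencing, restrict it with Cre, then verify that construct's coverage too.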